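Anyone blotting for the kinase AKT would assume that an inhibitor leaves the total amount of the protein alone, making it a fair denominator for the phosphorylated form. I read today that many hours with ATP-competitive inhibitors can lower the total, for reasons unknown. The ratio then exaggerates the rise in phosphorylated protein.

What strikes me is that the reference is nearly the same molecule as the target, and still can't be taken on trust. Close kinship doesn't prove that two signals will keep their expected relationship.

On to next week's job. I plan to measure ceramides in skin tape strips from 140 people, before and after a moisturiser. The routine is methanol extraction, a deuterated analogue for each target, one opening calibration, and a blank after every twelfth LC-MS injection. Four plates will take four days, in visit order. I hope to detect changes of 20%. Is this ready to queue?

I'm leaning on kinship as well. The deuterated ceramide is my total AKT, and nothing in the queue tests whether its relation to the analyte lasts. The moisturiser can't deplete a spike added afterwards, so my concern is time on the instrument. A slope creeping up 20% would flatter the product, and one sliding down could hide a benefit. Nor have I a better denominator to move to, as the blotters have in actin.

Sphingolipid area ratios are known to drift in some multi-day runs despite co-eluting labelled standards. There's no established cause, and I don't know whether tape extracts will do it, so the queue must change to find out. I'll randomise visits across the run, add a full curve and six pooled quality controls to every plate, and assign each sample its nearest acceptable curve. Then I'll plot slopes over time and compare the controls under opening-curve and nearest-curve calibration. I want no remaining trend or steps, and a coefficient of variation within 25%.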